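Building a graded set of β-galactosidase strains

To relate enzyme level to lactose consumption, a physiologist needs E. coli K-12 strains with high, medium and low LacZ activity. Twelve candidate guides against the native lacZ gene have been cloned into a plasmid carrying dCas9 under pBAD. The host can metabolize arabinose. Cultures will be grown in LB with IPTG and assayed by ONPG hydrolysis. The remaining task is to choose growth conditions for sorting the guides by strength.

Leave arabinose out of the first experiment. Uninduced pBAD can leak enough dCas9 for strong repression, whereas the customary 0.2% arabinose can depress a catabolite-sensitive gene on its own. Medium and low strains may then become indistinguishable. Giving the control the same sugar reveals the loss of signal but does not repair it.

Grow a no-guide strain with and without IPTG, and grow three promising guide strains with IPTG. Choose guides that bind the non-template strand early in lacZ. Record OD600, permeabilize the cells, and follow ONPG hydrolysis at 420 nm. Divide each linear slope by cell volume and OD600. Knockdown is the induced no-guide value divided by the guide value.

If IPTG gives a large increase and the best guides remove most of it, classify all twelve under these conditions. If none works well, raise arabinose gradually from a trace, rejecting any dose that lowers the control.

This practice rests on gusA, where leak alone can give about hundredfold knockdown. The pilot establishes whether it carries over to lacZ in this host.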